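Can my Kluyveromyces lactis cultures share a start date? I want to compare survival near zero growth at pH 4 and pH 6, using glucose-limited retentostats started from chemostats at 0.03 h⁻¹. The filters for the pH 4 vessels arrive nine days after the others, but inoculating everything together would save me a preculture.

Inoculate the pH 4 vessels nine days later. Otherwise, an apparent acid effect could come from their extra time under glucose limitation. Prolonging a slow chemostat can leave Komagataella phaffii with poorer survival and higher maintenance after the switch, despite few additional generations. Whether your yeast responds similarly is uncertain, and checking would take replicated runs of two durations at one pH.

Meanwhile, fix one duration for both treatments. Seven volume changes, for example, take 7/0.03 hours, or about ten days. Verify steady state and treat that date as a deadline.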